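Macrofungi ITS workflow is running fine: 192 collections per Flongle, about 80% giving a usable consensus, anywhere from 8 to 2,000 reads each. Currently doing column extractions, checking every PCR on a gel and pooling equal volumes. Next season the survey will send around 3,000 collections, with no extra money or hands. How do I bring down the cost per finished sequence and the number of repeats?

Drop the columns and most of the gels, and put some of the saved time into balancing the pool. Columns are probably your biggest cost per sample, and a range of 8 to 2,000 reads suggests that some failures are simply undersequenced.

Extract in plates by heating a pinhead of clean gill or inner flesh in 50 µl of 25 mM NaOH with 0.2 mM EDTA at 95 °C for 10 to 20 minutes. Neutralise with 50 µl of 40 mM Tris-HCl, dilute tenfold, and use 1 µl in a 10 to 12 µl PCR with about 0.4 mg/ml BSA. Too much tissue is the usual mistake. Trial this on 96 collections you've already sequenced, and keep columns for old, tough or heavily pigmented material.

Prepare tagged primer plates in advance, use a multichannel throughout, and run only the blank and about eight wells per plate on a gel. Pool equal volumes within each plate, bead clean at about 0.8×, then combine the plate pools by Qubit reading. That won't even out individual wells, so also group similar material on the same plates. Limiting primers to about 0.1 µM with 35 cycles can help products plateau at similar yields.

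At this scale, price three or four MinION runs of 768 to 960 against sixteen Flongles. You need fewer library preps, get much more depth, and can wash and reuse the cell. Thirty-two forward and thirty reverse tags give 960 combinations. Stay with Flongles if quick turnaround matters more, provided you can secure the supply.

Before changing anything, compare your current failures with their gel photos. A good band with fewer than about 20 to 30 reads only needs repooling at higher volume. Loosening the tag matching to top these up can mix in reads from other collections, so first check that unused tag combinations stay nearly empty at any new setting. No band calls for further template dilution, then ITS2 alone if the DNA is degraded. Plenty of reads but a messy consensus calls for clustering, which often separates the target from moulds and yeasts. Batch the repeats into later runs, and allow one retry unless the collection is important.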